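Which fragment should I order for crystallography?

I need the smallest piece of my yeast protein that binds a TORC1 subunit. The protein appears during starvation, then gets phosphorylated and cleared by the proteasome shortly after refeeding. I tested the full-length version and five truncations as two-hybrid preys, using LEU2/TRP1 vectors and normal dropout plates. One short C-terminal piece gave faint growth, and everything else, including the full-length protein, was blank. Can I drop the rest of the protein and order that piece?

Ordering now could leave you with the fragment that survives best while you discard the main binding region. Dropout plates feed the cells, and feeding destroys your protein. Any construct that retains its degradation signal may look blank however well it binds.

Redo the map with the proteasome inhibited in the agar. Rapamycin may seem the natural fix, but a stabilizing dose arrests growth, and a dose that permits colonies may leave degradation running. It also disturbs the complex your bait belongs to. MG-132 lets even phosphorylated prey build up, and your present reporter strain should do.

1. Autoclave synthetic dextrose agar for −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade plates. Keep the two selections apart so weak signals can show.
2. Make 15 mM MG-132 in DMSO, which is 7.1 mg/mL.
3. Once the agar is near 55°C, stir in 5 mL of stock and 0.3 mL of 10% SDS per liter. That yields 75 µM drug, 0.5% DMSO and 0.003% SDS. Do not skip the SDS, as yeast otherwise absorbs little inhibitor.
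4. Pour a second set with just DMSO and SDS.
5. Starting from an OD600 of 1, spot tenfold dilutions of every construct with the bait. Put positive and negative control preys on each plate.
6. Read them after three days at 30°C. A binder should outgrow the negative control under selection and resemble it on −Leu/−Trp. If controls struggle only with the drug, use less.
7. Before excluding a region, check by immunoblot that its fragment accumulated. The drug will not repair poor expression or a badly oriented fusion.

Growth that appears only with MG-132 suggests that turnover distorted your first map. Choose the shortest fragment that retains a clear signal, and verify binding in vitro before starting crystallization, because the inhibitor stabilizes many other proteins. Evidence for this recipe is limited, so regard the concentrations as a first attempt.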